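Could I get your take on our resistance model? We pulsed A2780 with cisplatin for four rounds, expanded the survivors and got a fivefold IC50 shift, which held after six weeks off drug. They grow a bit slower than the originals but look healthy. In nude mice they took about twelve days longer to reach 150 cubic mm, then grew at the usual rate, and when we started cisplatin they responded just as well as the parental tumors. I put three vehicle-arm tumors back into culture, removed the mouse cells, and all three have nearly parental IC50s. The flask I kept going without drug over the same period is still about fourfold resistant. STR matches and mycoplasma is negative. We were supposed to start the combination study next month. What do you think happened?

Most likely your resistant line is a mixture, and engraftment selected for its fitter, sensitive cells. Such cells can persist despite a stable IC50. The twelve-day lag followed by normal growth fits a minority taking over. The sensitive vehicle explants show that resistance was lost without treatment, while your flask argues against time off drug alone.

The other serious possibility is a reversible resistant state that persists on plastic but resets in vivo. STR cannot distinguish these.

- Derive 10 to 20 single-cell clones and measure IC50 and doubling time. Fast, sensitive clones would support selection, although you could miss a rare population.
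- Confirm resistance by clonogenic assay, since slower growth can inflate IC50 in short assays.
- Look for a heritable marker separating resistant clones from parental cells, by DNA-content flow cytometry and copy-number profiling. Compare the marked cells' share in the injected stock and each explant. Depletion supports takeover, while persistence favors resetting. If nothing separates them, barcode characterized clones and track a mixture in the pilot.
- Pilot two or three resistant clones against parental cells, with about five mice per arm on vehicle or your previous cisplatin regimen, then retest the explants. Retained resistance gives you a model, whereas loss across clones favors resetting.

I would postpone the combination study, as this will take about three months. If timing is tight, obtain A2780cis and pilot it now. If the clones revert, select in vivo by passaging tumors under cisplatin, or use a platinum-resistant PDX.

Freeze the resistant culture and all three explants now, because they make a useful comparison for finding the mechanism.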